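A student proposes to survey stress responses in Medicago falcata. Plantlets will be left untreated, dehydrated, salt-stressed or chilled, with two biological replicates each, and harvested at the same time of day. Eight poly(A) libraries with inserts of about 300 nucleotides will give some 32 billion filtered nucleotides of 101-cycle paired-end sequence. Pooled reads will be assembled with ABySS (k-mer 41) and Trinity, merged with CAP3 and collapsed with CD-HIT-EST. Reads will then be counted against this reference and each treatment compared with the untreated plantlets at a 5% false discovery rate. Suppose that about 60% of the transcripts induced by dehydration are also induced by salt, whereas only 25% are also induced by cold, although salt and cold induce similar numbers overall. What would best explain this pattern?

It helps to consider what the plantlet experiences. During dehydration, its cells lose water and turgor within minutes, and abscisic acid builds up over the following hours. Salt lowers the water potential around the roots, so it initially feels much the same, with sodium toxicity developing later. Chilling first stiffens membranes and slows enzymes, triggering calcium signals and the CBF pathway. It also reduces water uptake and induces some of the same protective genes, so partial overlap is expected.

I did wonder whether the assembly could distort this. It will miss some rare transcripts and merge some close paralogues or alleles. However, 32 billion nucleotides is roughly 160 million read pairs, pooled across all conditions, and every treatment is counted against the same reference. To turn equal overlaps into 60% and 25%, it would have to lose a large share of the transcripts common to dehydration and cold while sparing those common to dehydration and salt. There is no good reason for such selectivity, particularly as induced transcripts tend to be well covered.

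Handling is another possibility. If the dehydrated and salted plantlets are lifted while the chilled ones stay put, the first two could share a touch or wounding response. That would have to account for about a third of all dehydration-induced transcripts to explain the gap, which is unlikely beside a substantial water deficit. Handling the controls similarly and freezing tissue immediately, without letting chilled plants warm up, would cover it. Matching the time of harvest already removes the main daily rhythm effect.

The best explanation is that dehydration and salt share an osmotic stress response, largely involving abscisic acid, whereas cold acts through more distinct signalling. The similar totals for salt and cold argue against cold simply being a weaker treatment. I would expect the shared set to include dehydrins and other LEA proteins, PP2C phosphatases and proline synthesis genes, with the exact percentages depending on dose and duration.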